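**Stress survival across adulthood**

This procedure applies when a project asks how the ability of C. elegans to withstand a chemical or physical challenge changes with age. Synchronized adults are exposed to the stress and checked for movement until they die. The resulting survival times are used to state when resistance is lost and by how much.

The customary design compares day 1 with old adults, but it assumes resistance starts at its maximum. Acute juglone resistance can be highest around day 3 and lower on day 1 than on day 12.

1. **Pilot days 1, 3, 5, 8 and 12.** Early trends are inconsistent between labs, so establish ours.
2. **Use each assay's observed peak as its baseline.** In liquid, resistance may keep increasing to about day 6 at 42°C or day 10 in severe peroxide.
3. **Record hours since the final molt.** One day can change survival.
4. **Test staggered cohorts on one fresh batch.** This separates age from plate effects. Score acute assays hourly, with at least three biological replicates of twenty per age.
5. **Apply 25 µM FUdR from adulthood.** It prevents internal hatching but can affect survival, so repeat early juglone and heat comparisons without it.
6. **Cross-check juglone against heat and 2–4 mM paraquat, the latter scored daily.** Chemical survival reflects both uptake and defenses. Rerun unexpected rankings before attributing them to either.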